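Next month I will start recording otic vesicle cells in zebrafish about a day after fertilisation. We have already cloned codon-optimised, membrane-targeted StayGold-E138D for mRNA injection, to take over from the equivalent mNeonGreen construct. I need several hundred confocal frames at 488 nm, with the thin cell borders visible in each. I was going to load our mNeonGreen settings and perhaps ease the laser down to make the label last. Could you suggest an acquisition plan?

The usual move is to reuse the old settings or reduce them, but that assumes the new label is at least as bright. Your E138D will give only about half the mNeonGreen signal at the same power. Its advantage is slow bleaching, so don't underexpose it.

Plan on twice your mNeonGreen power. That gives comparable images, and E138D still lasts longer. Don't keep turning it up, because StayGold does bleach under strong illumination. Even doubling has not been shown to be harmless, so follow the embryos' development.

Before fixing the setting, inject one-cell embryos with 40 pg of either green mRNA plus 40 pg of membrane-targeted mScarlet3 mRNA. Image both groups identically the next day. Subtract the laser-off background in each channel, take mean green over mean red, and average per embryo. Use the ratios to confirm the power increase, then compare fading with starting signals matched.

If you can reclone, choose mStayGold, which gives similar brightness to mNeonGreen and much less bleaching at your old power. If you stay with E138D, record at double power.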